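An outward current in an unswollen neutrophil, bathed without chloride, is easily read as pure cation current. Part may be the very anion current that those conditions were meant to abolish. The recording pipette activates it by exchanging the cell's contents, and replacement anions still carry it.

A dark MRI room is just as easily taken to be electrically quiet. Its lighting can go on contaminating weak signals, probably because the power supplies are energised until the breaker is opened. Both precautions leave something running, and both measurements are sensitive enough for it to count.

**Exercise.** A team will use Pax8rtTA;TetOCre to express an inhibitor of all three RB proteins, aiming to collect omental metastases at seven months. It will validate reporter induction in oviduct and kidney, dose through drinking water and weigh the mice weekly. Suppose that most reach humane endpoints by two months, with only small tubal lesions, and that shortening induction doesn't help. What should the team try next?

**Solution.** The design takes the absence of a trigger to guarantee the absence of activity. As with the current that needs no swelling, however, some activity may need no trigger. The undosed mouse is the darkened room, and the sensitive detector is any tissue that grows when RB function is lost. Checking two Pax8 organs underestimates leak, and the failure of shorter dosing could wrongly suggest that Cre is blameless.

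For this driver, the vulnerable site is established. Thymic epithelium recombines without doxycycline, even when the oviduct shows nothing, and RB family inactivation enlarges the thymus enough to kill by impairing breathing.

The team should rebuild its tissue list around the mutation's likely harm as well as promoter expression. It should collect thymus from about six untreated and six treated reporters, and score only keratin-positive cells, since thymocytes swamp whole-organ measurements. It should also compare thymus weight and histology in dosed and undosed experimental mice with Cre-negative littermates. If these confirm overgrowth, it should stop adjusting doxycycline and validate another driver, such as an Ovgp1-based Cre.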